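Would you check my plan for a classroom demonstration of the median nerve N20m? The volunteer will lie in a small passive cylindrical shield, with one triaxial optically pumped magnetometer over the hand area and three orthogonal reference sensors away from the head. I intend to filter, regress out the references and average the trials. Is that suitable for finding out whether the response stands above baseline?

Yes, it is. With about a dozen clustered single-axis sensors in that shield, I would suggest testing first-order homogeneous field correction, which subtracts uniform fields and generally improves the N20m's signal-to-noise ratio despite roughly halving its amplitude.

Your single scalp sensor, though, supplies only three independently oriented channels. The correction removes three spatial dimensions, so it would erase everything.

Skip it and proceed as planned. Notch out mains, band-pass at 3–150 Hz, regress, epoch and average, then assess the response as |peak mean − baseline mean| / baseline standard deviation.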